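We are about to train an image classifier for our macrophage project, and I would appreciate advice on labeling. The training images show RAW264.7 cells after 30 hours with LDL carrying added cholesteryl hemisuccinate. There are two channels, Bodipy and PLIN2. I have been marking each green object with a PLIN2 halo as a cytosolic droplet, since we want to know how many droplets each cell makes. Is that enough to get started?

Those labels could teach the classifier to count endolysosomes, because PLIN2 halos can surround trapped lipid after hemisuccinate loading. Rename them "PLIN2-decorated neutral lipid structures" for now.

Collect new images with LAMP-2 as a third channel, and draw profiles through the haloed objects within single planes. Label any core flanked by LAMP-2 as endolysosomal, calibrating so that droplets in acetylated LDL controls stay negative. Reserve "droplet" for objects with PLIN2 and no LAMP-2 ring. Experience elsewhere is mixed, so check how often your halos pass before training.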